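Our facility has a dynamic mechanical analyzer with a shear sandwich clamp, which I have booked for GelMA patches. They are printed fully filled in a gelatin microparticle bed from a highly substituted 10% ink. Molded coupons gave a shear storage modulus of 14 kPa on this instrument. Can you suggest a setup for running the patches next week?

Set up for roughly 0.8 kPa, obtained by dividing your molded value by 15–20, and leave room below that. Even fully filled patches can lose over 90% of their stiffness, probably through holes left by melted bed particles. Settings chosen for coupons could therefore leave your signal in the noise.

Check that the analyzer resolves such small forces at 1% strain, and clamp gently. Run washed patches from three printing sessions against coupons, matching temperature and frequency. Trust that ratio over my estimate, which rests on limited evidence.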